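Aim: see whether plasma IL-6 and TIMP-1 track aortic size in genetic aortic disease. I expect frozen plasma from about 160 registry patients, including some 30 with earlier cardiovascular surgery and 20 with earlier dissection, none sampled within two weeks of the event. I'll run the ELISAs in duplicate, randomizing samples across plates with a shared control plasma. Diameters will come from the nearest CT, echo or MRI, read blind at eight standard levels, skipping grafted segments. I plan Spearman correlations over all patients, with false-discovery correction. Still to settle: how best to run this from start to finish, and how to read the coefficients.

With 160 patients, a correlation has a 95% margin of roughly ±0.15. Correction across sixteen tests may require about 0.2 or more, and grafted or poorly imaged levels will have less precision.

Earlier surgery or dissection could raise both markers and diameters. The acute IL-6 surge largely subsides within days to weeks, however, and grafted segments are excluded. If the affected 30% of patients were half a standard deviation higher on both measures, the induced correlation would be only about 0.05. A full standard deviation on both would give about 0.17. History is thus unlikely to create a moderate correlation alone, although chronic dissection could inflate a weak one in the descending aorta.

Age deserves similar attention. Illustrative correlations of 0.3 with a marker and 0.4 with diameter would contribute about 0.12, enough to matter for borderline findings.

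The assay ranges also need matching to the samples. IL-6 is typically around 1–3 pg/mL, at or below the lowest standard of many ordinary kits, where ties and noise would weaken correlations. TIMP-1 is roughly 100 ng/mL and would saturate most kits undiluted.

The plan can proceed with all patients included. A small pilot should confirm a high-sensitivity IL-6 assay and a TIMP-1 dilution of roughly 1:100, followed by the randomized plates using consistently prepared, once-thawed plasma. Imaging should follow one measurement convention, with modality and interval from sampling recorded. Each coefficient should be reported with its sample size, interval and corrected p-value, alongside a version adjusted for age, sex and body size and a check omitting prior surgery and dissection. Coefficients around 0.2–0.4 that hold their size in these checks indicate modest tracking, even if the smaller subset loses significance. Those that collapse point to age or history, and neither result establishes causation or predicts growth.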